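Beyond a certain point, working a sample harder yields less of what is wanted. Nuclei from frozen shrimp digestive gland, for example, come free simply on thawing in buffer. Adding the customary detergent can ruin them, probably by attacking nuclei already exposed, and the poor harvest then looks like a call for harsher treatment.

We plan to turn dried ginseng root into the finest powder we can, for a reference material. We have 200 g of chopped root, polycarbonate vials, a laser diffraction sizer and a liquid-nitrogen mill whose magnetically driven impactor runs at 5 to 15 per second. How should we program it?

An adjustable intensity and a wish for the utmost result invite turning the dial all the way up. Wherever excess is counterproductive, the resulting disappointment encourages still more excess. Here a high rate would stand in for detergent, and coarse powder for the missing nuclei, so we might keep grinding and still settle for an inferior material. Detergent can simply be omitted, however, while milling needs a middle setting.

Dried root can emerge about twice as coarse at 15 per second as at 10, for reasons still unproven, and added cycles do not repair this. Start at 10, with five minutes of precooling and four 3-minute cycles separated by one minute of cooling. Compare 8, 12 and 15 at the same load. At whichever rate grinds finest, choose the shortest duration beyond which size stops falling.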